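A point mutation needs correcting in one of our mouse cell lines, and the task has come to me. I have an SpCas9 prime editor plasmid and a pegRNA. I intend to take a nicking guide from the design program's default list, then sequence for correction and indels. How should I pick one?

That default list probably covers only NGG PAMs. It would miss an edit-matching PE3b guide at NAG, a kind that modestly beats no nicking guide, with very few indels, at one site at least in a mouse cell line. My locus may differ, so I will search the edited sequence for both PAMs and test what turns up. Triplicates will compare NAG, my best NGG and a non-targeting guide, with editor, pegRNA and total guide fixed. After sequencing against untreated cells, I will keep whichever option corrects most with tolerable indels.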